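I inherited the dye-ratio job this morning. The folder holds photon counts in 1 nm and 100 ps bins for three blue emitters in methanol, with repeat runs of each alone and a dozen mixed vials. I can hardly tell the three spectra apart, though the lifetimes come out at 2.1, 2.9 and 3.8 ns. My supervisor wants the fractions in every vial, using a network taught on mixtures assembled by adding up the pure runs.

What will the network actually learn? If I just scale each matrix once, tiny spectral differences will still raise or lower whole decays, making them an easier cue than lifetime. Any slight spectral change in a real vial would then look like a different recipe. I wouldn't see that in synthetic validation, because those examples come from the same pure runs.

So I need to take channel height away from it. Each wavelength's trace gets divided by its own peak, leaving just the way it falls. That would blow up the noise in the faint wings, so I'll find where repeat lifetime fits start wandering and trim there for every file.

Order matters too. I'll subtract background, crop from the peak, put the references on equal concentration and exposure, and add them. Only then will I trim and level the channels, or I'd lose the relative brightness that makes my labels right. The vials get identical trimming and leveling.

I know of little validation for this, so I'll make up some known ratios in methanol and see which scaling recovers them.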